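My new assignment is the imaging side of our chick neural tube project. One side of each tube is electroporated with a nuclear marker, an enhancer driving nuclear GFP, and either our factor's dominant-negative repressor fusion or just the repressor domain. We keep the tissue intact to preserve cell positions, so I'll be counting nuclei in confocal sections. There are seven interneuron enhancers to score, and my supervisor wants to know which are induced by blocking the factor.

Counting on a microscope still gives me a fraction of electroporated cells, and the fusion may inflate that fraction for enhancers generally. The repressor-only embryos won't cancel an effect peculiar to the fusion. Sections carrying an enhancerless plasmid could look blank either way. The essential addition is therefore an unrelated enhancer that actually lights up.

First, I'll pick such a reference from another neural tube cell type, or several if available, and clone it into our backbone. Our factor mustn't specifically regulate the enhancer or that population. I'll verify that there are enough green nuclei to count at harvest.

Second, I'll include the blank plasmid to assess leak, along with known induced and repressed reporters, which should shift in opposite directions.

Third, I'll pair every reporter with each effector separately, always adding the marker. I want about four embryos per condition, then an independent repeat, with imaging settings and thresholds held constant. Embryos are my replicates, however many sections I cut.

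Fourth, I'll score the percentage of marked nuclei that are green. The fusion mean divided by the repressor-only mean gives each reporter's F. I'll keep the percentages in view, because a nearly saturated reporter can't climb much and a nearly silent one gives erratic ratios.

Fifth comes the deciding number, S = F(candidate) / F(reference). An enhancer counts as specifically induced only if it increases significantly and S is clearly greater than 1 both times. A reporter-by-effector interaction on log percentages gives an interval for S, which should lie above 1 after multiplicity adjustment. Candidates that merely keep pace with the reference can't be distinguished from background.

Finally, a second-color interneuron reporter can confirm cell identity, although overlap alone doesn't show induction.

Background might be two- to fourfold, but support for that is slim, so my reference has to set the level here. I may miss weak responders, and strong ones could still be indirect.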